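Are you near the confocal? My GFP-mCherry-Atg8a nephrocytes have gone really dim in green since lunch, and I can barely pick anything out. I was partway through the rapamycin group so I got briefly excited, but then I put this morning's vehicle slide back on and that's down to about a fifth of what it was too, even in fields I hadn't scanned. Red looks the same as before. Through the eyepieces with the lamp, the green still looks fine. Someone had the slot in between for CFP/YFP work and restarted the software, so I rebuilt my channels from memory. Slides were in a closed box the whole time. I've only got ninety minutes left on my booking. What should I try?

It's most likely your rebuilt green channel. The slide looks fine by eye, red is unchanged and unscanned vehicle fields are dim too, so your samples should be fine.

Open one of this morning's raw files and use Reuse or Apply Settings, then rescan the vehicle slide. That is the quickest test and probably the fix.

If you can't reload, compare against the file's metadata. Check that you're exciting at 488 nm, not 458 or 514, that the main dichroic suits 488 instead of CFP/YFP, and that detection covers roughly 500 to 550 nm. Then match laser power, gain, pinhole and scan speed.

If everything matches and it's still dim, check the laser itself. An argon laser may have been left in standby or at lower tube power, which saved settings may not restore. If that isn't it after about fifteen minutes, call the facility manager and try a known green test slide. Don't just turn up the gain, as the results won't be comparable with this morning's.

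Once the vehicle matches its earlier brightness, retake everything acquired since lunch, using fresh fields, because low green would mimic increased flux. If you can't get a match, collect vehicle and rapamycin alternately at one new setting and analyse them as a separate set. Save the configuration before you leave.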